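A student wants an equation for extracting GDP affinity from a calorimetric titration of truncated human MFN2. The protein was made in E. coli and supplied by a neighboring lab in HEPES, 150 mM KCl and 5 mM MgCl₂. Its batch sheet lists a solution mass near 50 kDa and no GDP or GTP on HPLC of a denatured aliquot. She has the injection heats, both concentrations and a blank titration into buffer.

Heat arises when vacant sites fill. MFN2 purified throughout in moderate salt with magnesium retains host nucleotide, so total protein would overstate those sites, calling for a high-salt, magnesium-free preparation. Here HPLC shows that the sites are empty, so the ordinary derivation holds.

With total sites S, total GDP L and complex B, mass action gives Kd = (S − B)(L − B)/B. Therefore:

B = [S + L + Kd − √((S + L + Kd)² − 4SL)]/2.

Each blank-subtracted heat equals ΔH times cell volume times the increase in B, corrected for displacement. Set S = n[protein], and fit n, Kd and ΔH.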